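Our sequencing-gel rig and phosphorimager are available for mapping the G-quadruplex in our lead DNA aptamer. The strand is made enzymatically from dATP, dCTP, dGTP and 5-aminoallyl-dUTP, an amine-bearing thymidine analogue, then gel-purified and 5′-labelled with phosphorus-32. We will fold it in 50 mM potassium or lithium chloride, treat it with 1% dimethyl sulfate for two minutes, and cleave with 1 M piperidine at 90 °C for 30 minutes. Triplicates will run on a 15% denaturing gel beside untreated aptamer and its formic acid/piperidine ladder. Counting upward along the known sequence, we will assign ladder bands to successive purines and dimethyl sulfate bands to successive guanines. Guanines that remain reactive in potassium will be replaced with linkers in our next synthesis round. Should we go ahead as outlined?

Assigning bands by counting works only if every expected base gives one band and nothing else does. Dimethyl sulfate at 1% is about 100 mM, and a useful two-minute reaction modifies perhaps 1 to 3% of each accessible guanine. Any side reaction breaking around 1% of strands at another position will therefore look like a real signal.

The aminoallyl groups could consume reagent, but they are at most micromolar and largely protonated, so depletion is negligible. Their positive charges will also alter migration, since each modified residue adds bulk with little net charge. That makes spacing uneven, but the ladder carries the same modifications, and fragment order should hold except among the shortest pieces.

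The stability of the analogue is more troubling. Thymidine withstands hot piperidine, but this base has an allylic amine conjugated to the ring. Protonation in formic acid or methylation could make that amine a leaving group, and nucleophilic addition to the conjugated system could then weaken the ring or glycosidic bond. Piperidine cleaves at many such damaged pyrimidines. Over 30 minutes at 90 °C, a reaction with a half-life as long as 35 hours would still affect 1% of each site. The true rate is uncertain, but very little is needed.

Untreated aptamer never meets piperidine and would not reveal this, while triplicates would simply reproduce it. With roughly one modified uridine for every two purines, extra bands could be numerous, and just one would shift every assignment above it. A uridine band persisting in potassium would also resemble an unprotected guanine, so an essential guanine could end up replaced by a linker.

The plan should not go ahead on band counting alone, because cleavage at the analogue is a credible, though unproven, risk. Add a piperidine-only lane of the modified aptamer, and run an ordinary thymidine version through both chemistries to expose extra bands, comparing patterns rather than exact positions. Order the linker variants only once those assignments agree.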